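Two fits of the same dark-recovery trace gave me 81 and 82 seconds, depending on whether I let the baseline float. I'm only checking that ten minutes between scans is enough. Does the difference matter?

No, ten minutes is enough with either fit. If 82 seconds is the time constant, you're waiting just over seven of them, which leaves less than 0.1% in the lit state. Even if it's the half-life, only about 0.6% remains. A one-second shift from floating the baseline is ordinary fitting variation, so carry on, keeping the sample at about the same temperature because recovery slows in the cold.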